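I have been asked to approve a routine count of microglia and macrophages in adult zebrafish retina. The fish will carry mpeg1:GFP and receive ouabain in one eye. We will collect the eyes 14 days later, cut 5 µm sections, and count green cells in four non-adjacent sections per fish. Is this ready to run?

What makes me pause is that a cell must advertise itself to be counted, and this tissue will have been damaged. Disturbed cells can go without their usual label, leaving a total that is too small. At 24–72 hours after this lesion, mpeg1:mCherry misses many apparent macrophages, so that early counts need L-plastin staining, with Mpx and H&E to check identity.

For that error to arise, though, unlabelled cells must be present when the tissue is fixed. Our collection is at 14 days, by which time mpeg1:GFP and the leukocyte marker L-plastin overlap completely. Whatever the cells do in the first few days, green will be a fair guide on the day we look. I will approve the plan as written, counting GFP-positive cells in the four sections and averaging them for each fish.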